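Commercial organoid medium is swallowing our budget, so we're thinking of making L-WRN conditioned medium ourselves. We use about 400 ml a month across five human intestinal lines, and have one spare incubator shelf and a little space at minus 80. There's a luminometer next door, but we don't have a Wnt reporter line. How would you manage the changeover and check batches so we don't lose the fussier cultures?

I'd make a large batch every two or three months and keep buying commercial medium until each line has passed a side-by-side test. At 50% final concentration, you only need 200 ml of conditioned medium monthly.

1. Bank early-passage, mycoplasma-free L-WRN cells. Expand with G418 and hygromycin, then remove both before conditioning.
2. Grow six T175 flasks to confluence. Collect about 25 ml per flask daily for four days in Advanced DMEM/F12 with 20% FBS, giving roughly 600 ml.
3. Spin, pool, filter and freeze in weekly portions. That is about fifteen 50 ml tubes at minus 80. Use thawed aliquots within two weeks.
4. Dilute 1:1 and supplement, starting with 50 ng/ml EGF, 500 nM A83-01 and 10 µM SB202190, plus 10 µM Y-27632 after splitting. Fussy lines may also want B27, nicotinamide and gastrin.
5. Freeze backups of all five lines. Try one robust and one fussy line in half old, half new medium for a passage, then switch fully and compare expansion with commercial controls for three passages.

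You can manage without a reporter. Test each batch on your fussiest line at 50, 25 and 12.5% against a retained good batch, since dilution exposes weak activity. AXIN2 qPCR or transient TOPflash in HEK293T cells can settle doubtful results. Reserve one FBS lot, because serum affects Wnt yield.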